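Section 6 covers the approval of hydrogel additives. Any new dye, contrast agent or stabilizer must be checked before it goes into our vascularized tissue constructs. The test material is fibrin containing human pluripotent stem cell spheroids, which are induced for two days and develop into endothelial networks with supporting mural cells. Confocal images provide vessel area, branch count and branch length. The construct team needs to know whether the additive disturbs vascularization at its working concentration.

1. Cast additive and additive-free gels for two media on one plate. From day 2 to day 12, give half of each set basal medium, and give the rest 50 ng/mL VEGF plus 20 ng/mL FGF2 as well. This step matters most, because a substance that permits vessels under one condition may eliminate them under the other.
2. Inspect the controls near day 6. Supplemented spheroids should sprout outward more, while basal networks begin internally. This confirms that the conditions differ in your line.
3. Keep both media even when mature controls look identical. The factors mainly alter how vessels arise, so equal coverage says little about equal vulnerability.
4. On days 12–14, compare additive gels only with controls fed the same way. Record sheets and rounded cells separately, since endothelial signal can persist without vessels.
5. Withhold approval for a reproducible change beyond control variation in either medium. Averaging the two could conceal it.
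6. Repeat across independent differentiations. The rationale rests on a handful of drugs in one line and has not been established for gel additives.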